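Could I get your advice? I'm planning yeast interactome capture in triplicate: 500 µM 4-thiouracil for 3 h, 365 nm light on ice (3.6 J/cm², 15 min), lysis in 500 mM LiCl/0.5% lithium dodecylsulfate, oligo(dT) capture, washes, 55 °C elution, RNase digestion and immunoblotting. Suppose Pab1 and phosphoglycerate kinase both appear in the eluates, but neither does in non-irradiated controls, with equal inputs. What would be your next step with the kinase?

If the kinase later proved not to bind mRNA, the error would have to come from something light-dependent, since the non-irradiated control already covers an abundant enzyme simply sticking to the beads.

One possibility is that irradiation attaches the kinase to a true RNA-binding protein, which carries it through the capture. That is unlikely here. Proteins absorb very little at 365 nm, whereas incorporated 4-thiouracil absorbs enough to react with residues in direct contact. Lithium dodecylsulfate and high salt should strip off noncovalent partners, and a covalent protein partner would leave the kinase running too high after RNase digestion. A band near its normal 45 kDa largely disposes of this explanation.

The more realistic blind spot is the identity of the RNA. Oligo(dT) eluates usually retain some rRNA, and a protein crosslinked to it would also appear only after irradiation. Explaining the whole band that way would require the kinase to crosslink mainly to this residual material. That is possible, but it would change which RNA the kinase binds without overturning the binding itself. Similarly, such an abundant enzyme could give a clear band with only a tiny fraction bound, so the blot says little about occupancy or function.

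I would treat the kinase as a credible direct RNA binder in vivo, most likely of polyadenylated RNA, and move on to the reciprocal experiment. Immunoprecipitate tagged Pgk1 stringently from crosslinked cells, trim with high and low RNase, and end-label the attached RNA with polynucleotide kinase, alongside untagged and non-irradiated samples. Expect a light-dependent smear that collapses to just above the protein's size at high RNase. Then sequence that RNA against a size-matched input to learn whether it prefers particular transcripts.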